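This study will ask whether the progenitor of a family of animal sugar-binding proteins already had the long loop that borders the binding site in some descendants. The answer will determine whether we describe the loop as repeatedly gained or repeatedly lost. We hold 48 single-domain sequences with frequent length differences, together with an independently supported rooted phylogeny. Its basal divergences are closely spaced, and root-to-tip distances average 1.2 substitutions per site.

Our conclusion depends on which residues are assigned to the root. Underalignment could create a false ancestral loop by spreading homologous residues over extra columns, and it appears more harmful than overalignment.

The primary alignment will therefore use MAFFT L-INS-i (`--localpair --maxiterate 1000`), which is favored for the deepest nodes. We will not impose our phylogeny on PAGAN or Clustal Omega, because in such families this can reduce root accuracy despite gains at shallower nodes. PRANK benefits consistently from the phylogeny and will receive it for a secondary alignment.

Both untrimmed alignments will undergo marginal reconstruction with likelihood-based indel inference on our phylogeny. We will call the loop present or absent only if both roots agree, and will flag any root much longer than the extant proteins.

Since these choices rest on simplified simulations, we will simulate on our phylogeny with plausible indel rates. Each pipeline will be scored against the true root alone, as 1 − (extra residues + missing residues + mismatches) / pairwise alignment length.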